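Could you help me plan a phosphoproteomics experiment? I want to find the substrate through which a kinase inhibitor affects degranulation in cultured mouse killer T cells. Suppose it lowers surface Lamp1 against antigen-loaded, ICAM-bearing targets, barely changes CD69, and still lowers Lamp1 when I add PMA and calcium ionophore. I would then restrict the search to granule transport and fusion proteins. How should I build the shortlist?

First compare Lamp1 in inhibitor-free cells given the drugs alone or drugs plus targets, since labs get different results here. In such cultures, PMA with A23187 induces CD69 strongly but Lamp1 only modestly. Robust degranulation against your targets still requires antigen and the integrin LFA-1, so your inhibitor could escape rescue by weakening contact. If the drugs alone approach the maximum, keep your granule shortlist. If targets add much more, count T cell–target conjugates with and without inhibitor. Put adhesion proteins first if conjugates fall, and otherwise cover local signalling and integrin pulling alongside granule proteins.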